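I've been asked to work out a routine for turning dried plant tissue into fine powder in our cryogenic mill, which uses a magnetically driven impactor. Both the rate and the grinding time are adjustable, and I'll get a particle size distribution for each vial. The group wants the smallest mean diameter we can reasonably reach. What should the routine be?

My instinct is full speed for as long as it takes. But dried ginseng in a SPEX 6875D ends up about twice as coarse at 15 cycles per second as at 10, and extra time doesn't rescue it. Our tissue's optimum may differ, so rate comes first. I'll mill equal loads at 8, 10, 12 and 15 for four 3-minute cycles, twice each in mixed order, and compare surface-weighted mean diameters. If the finest beats our usual rate by more than the repeats differ, I'll switch. Otherwise I'll keep our rate. Then I'll tune the duration.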